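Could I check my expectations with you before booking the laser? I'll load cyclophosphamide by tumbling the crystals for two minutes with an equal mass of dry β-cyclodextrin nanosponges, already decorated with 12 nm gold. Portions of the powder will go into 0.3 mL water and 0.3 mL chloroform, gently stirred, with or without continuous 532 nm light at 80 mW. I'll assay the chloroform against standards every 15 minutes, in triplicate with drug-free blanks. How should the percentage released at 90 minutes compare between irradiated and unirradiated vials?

The comparison depends on whether the drug is held inside the nanosponges to begin with. Inclusion normally needs molecular contact through solution, kneading or vigorous milling, and two minutes of dry tumbling will leave essentially separate crystals beside the particles. Capacity is also against you: at about 261 g/mol for the drug and 1,135 for β-cyclodextrin, equal masses give more than four drug molecules per cavity, even before allowing for crosslinker and gold.

Cyclophosphamide dissolves in water at roughly 40 mg/mL and readily in chloroform, so those crystals should dissolve and partition without any light. Some drug could enter the cavities once wet, but binding would have to be strong to compete with an equal volume of chloroform, and that is unlikely for this small, fairly polar molecule.

Your gold will absorb at 532 nm, and warming could speed early dissolution. With such small stirred volumes, though, the dark vials should be near equilibrium well before 90 minutes. Warming could also evaporate chloroform and inflate the apparent release, which drug-free blanks would not reveal, so seal the vials.

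I would expect high and nearly equal percentages at 90 minutes, with most of the drug in the chloroform in both cases. That would reflect dissolution of free drug and say little about light-triggered release. Before booking the laser, load from solution, remove unbound drug, measure what remains, and check for loss of crystalline drug by powder diffraction or calorimetry. Then run a dark time course alongside free drug, and proceed only if the loaded material retains it appreciably.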